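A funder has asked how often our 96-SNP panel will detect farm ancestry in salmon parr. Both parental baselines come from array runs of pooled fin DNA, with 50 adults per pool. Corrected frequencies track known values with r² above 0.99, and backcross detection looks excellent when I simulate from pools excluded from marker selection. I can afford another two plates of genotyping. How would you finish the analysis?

Spend those plates on individuals from your pools, preferably ones unused in calibration. Comparing their pooled and individual Fst against the same baseline reveals inflation that r² and excluded pools can miss, perhaps because rare alleles register as absent. Before resimulating, substitute 0.025 for 0 and 0.975 for 1. Pull both baselines inward by giving each frequency f the first Beta(kf, k(1 − f)) draw nearer the opposite stock. Use k = 200, or less if needed to cancel the panel's inflation. Tell the funder this is a conservative heuristic, tested only in simulation.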